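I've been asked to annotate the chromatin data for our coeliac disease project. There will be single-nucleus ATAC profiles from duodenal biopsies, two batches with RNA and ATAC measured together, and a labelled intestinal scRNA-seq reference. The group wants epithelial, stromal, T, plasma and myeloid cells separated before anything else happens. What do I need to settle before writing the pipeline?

I'll start with gene activity as the ATAC input and use the paired batches as my bridge. My habit would be peaks, but in healthy human bone marrow they mislabel broad types more often, with both Seurat and partial least squares. Inflamed gut changes the tissue, the reference and the disease state, so here the benefit is something to look for.

I need one function for bridge and query, to keep gene boundaries and normalization identical. It will count fragments in the gene body plus 2 kb upstream, which is merely the usual window. Then I'll compute the bridge's ATAC reduction from that matrix in Seurat, project the biopsies, and transfer labels.

Having two paired batches lets me check. I'll name their cells from RNA to match the reference, hide one batch's RNA, and predict it through the other with each input. Then I'll swap, keeping cells and reference unchanged, and compare errors by type and on average. A win wouldn't tell me the mechanism. If peaks reliably match or beat gene activity on our five types, I'll keep them. Otherwise gene activity goes into the pipeline.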